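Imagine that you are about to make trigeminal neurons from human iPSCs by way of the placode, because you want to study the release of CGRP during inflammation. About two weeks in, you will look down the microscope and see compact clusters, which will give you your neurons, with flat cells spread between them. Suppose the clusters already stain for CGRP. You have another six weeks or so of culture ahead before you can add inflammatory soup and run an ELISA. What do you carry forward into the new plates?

Your training tells you to take the clusters and leave the rest. Do that, and the CGRP you just saw will largely vanish. You will still get trigeminal neurons, but they will be non-peptidergic.

You might blame the stress of moving them. Yet if you dissociate the whole dish and move everything, most neurons hold on to CGRP. They need other cells around them. Are the flat cells telling them what to become, or just providing nourishment or crowding? We don't know, and the procedure works in either case.

So here is what you do. On day 15, bring the whole culture off with Accutase. Put it down on Matrigel at 200,000 cells per square centimeter. Those choices work, though nobody has established that they are the best. Feed with N2, B27 without vitamin A, 20 nanograms per milliliter BDNF, 0.2 millimolar ascorbic acid and 2 micromolar forskolin, and wait until at least day 55. Then give soup or vehicle for 24 hours and run your ELISA, looking for a rise of roughly threefold. Four hours of 80 millimolar KCl is your positive control. Hold forskolin constant, because it also drives release.

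Why passage at all? Undisturbed cultures do keep their CGRP, but they overgrow. Could you pick the clusters and add rat astrocytes? That brings back expression and basal release, but it doesn't bring back the response to soup.

Now, all this rests on one placode induction and one medium with no added NGF, so don't expect it to make a neural crest protocol peptidergic. And if you want to purify, test it first. Split a differentiation into whole and purified arms, with identical dissociation, density, matrix and medium. Stain for CGRP and TUJ1 a week or two later, and compare evoked release per neuron at day 55. If both arms pass, purify as you like. If both fail, examine your induction and your assay. If only the whole arm passes, live with the mixed wells.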